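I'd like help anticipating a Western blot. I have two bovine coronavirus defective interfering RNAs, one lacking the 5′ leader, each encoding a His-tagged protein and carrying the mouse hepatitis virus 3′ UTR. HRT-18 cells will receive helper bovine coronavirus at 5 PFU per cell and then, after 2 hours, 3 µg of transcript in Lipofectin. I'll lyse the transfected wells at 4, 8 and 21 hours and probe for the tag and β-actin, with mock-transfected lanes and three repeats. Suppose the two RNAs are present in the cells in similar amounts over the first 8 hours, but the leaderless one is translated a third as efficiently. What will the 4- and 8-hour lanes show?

With similar amounts of RNA and the same protein being made, the bands should follow translation efficiency, unless the RNA changes identity in the cell. That is worth considering, because coronaviruses recombine readily and a defective interfering RNA can acquire the helper's leader. The mouse hepatitis virus 3′ UTR lets you distinguish reporter from helper RNA, but doesn't prevent that exchange.

To move the ratio from one third to even one half, however, about a quarter of the leaderless RNA would need to have been repaired, averaged over the period in which protein accumulated. Repair requires copying by the helper polymerase, whereas the transfected RNA is abundant and can be translated on arrival. Recombinants should therefore be a small minority over the first 8 hours. They could matter more by 21 hours, when differences in replication may also affect the comparison.

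The other concern is sensitivity, since Lipofectin delivery takes time and little protein will have accumulated by 4 hours. The weaker band could be near background then, making that ratio imprecise without changing its direction.

You should see a His-tagged band of the same size from both constructs, with the leaderless band at roughly one third the intensity of the leader-containing band after normalizing to β-actin. Both should be faint at 4 hours and stronger at 8 hours, with about the same ratio, so an unsaturated 8-hour exposure will give your best measurement. Actin should be even across lanes, and the mock lanes should lack the tagged band.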